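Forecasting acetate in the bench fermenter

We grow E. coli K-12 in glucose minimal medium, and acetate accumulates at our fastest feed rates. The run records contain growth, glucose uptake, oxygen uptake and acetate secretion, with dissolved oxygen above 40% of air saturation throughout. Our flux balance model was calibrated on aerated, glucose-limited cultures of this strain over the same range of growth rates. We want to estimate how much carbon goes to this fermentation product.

1. Compare the run's oxygen status with that of the calibration, because this decides whether ATP maintenance carries over. Aerobic values need replacing for anaerobic growth: the total is roughly 70 mmol/gDW/h in fast aerobic cultures, but roughly 20, with little growth dependence, without oxygen. Our vessel stays well oxygenated, so its acetate is overflow from respiring cells.
2. Keep both existing maintenance parameters. They were fitted for the same strain, medium, limitation and growth range, and they balance the ATP that this model credits to respiration.
3. Constrain glucose and oxygen uptake to their recorded rates. The oxygen constraint matters because a basic model with unlimited respiration usually predicts no overflow.
4. Maximize growth and read the acetate flux. Divide it by three times the glucose flux to get the carbon fraction, since acetate has two carbons and glucose has six.
5. Check predicted growth and acetate against the records. Findings on maintenance vary between labs, so agreement with our own runs is the best ground for trusting the forecast.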